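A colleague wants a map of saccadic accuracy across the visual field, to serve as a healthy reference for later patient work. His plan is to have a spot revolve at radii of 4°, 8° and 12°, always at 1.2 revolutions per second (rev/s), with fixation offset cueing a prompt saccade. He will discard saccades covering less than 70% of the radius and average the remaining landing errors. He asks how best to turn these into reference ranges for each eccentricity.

The reference ranges would confound eccentricity with speed. His spot travels at about 30°/s on the inner orbit and 90°/s on the outer one. Saccades to revolving targets fall short, increasingly so with speed, even well below the attentional tracking limit. At 12°, about a quarter of the amplitude is already lost at 0.5 rev/s. His exclusion rule would hide this by discarding many ordinary responses.

He should revise the collection as follows.

1. Choose the lowest acceptable gain, g, meaning amplitude divided by radius. Undershoot appears to follow linear speed, and the first ceiling to try is v = −100 ln[(g − 0.39)/0.56]. A gain of 0.85 gives about 20°/s.

2. Convert this with f = v/(2πR), where R is the radius in degrees. His three orbits would run at about 0.8, 0.4 and 0.26 rev/s.

3. Intermix stationary trials to establish each observer's baseline gain and peak velocity. Blank the spot at saccade onset to limit adaptation, and drop the 70% rule.

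4. Pilot speeds around the ceiling at 4° and 12°, matched once for linear speed and once for revolution rate, because rate plus radius explains undershoot nearly as well. Keep one ceiling if gain is acceptable and agrees at matched linear speed. Otherwise, set one for each radius.

5. Treat direction as its own measure, since the ceiling protects only amplitude. At 12° and up to 0.5 rev/s, saccades point to where the spot was about 80 ms before onset. Direction scatter at that radius is roughly √[6.5² + (360f × 0.087)²] degrees of polar angle, or about 10° at the proposed rate. Reduce speed if either is excessive.

He should build separate gain and direction ranges from the revised task, report the speeds and stationary baselines alongside them, and check the ceiling again before using it with patients.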